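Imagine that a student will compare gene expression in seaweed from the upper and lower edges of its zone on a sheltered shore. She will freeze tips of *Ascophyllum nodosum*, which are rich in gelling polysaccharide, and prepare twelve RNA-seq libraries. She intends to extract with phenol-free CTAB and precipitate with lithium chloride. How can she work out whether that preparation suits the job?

Begin with what reaches the sequencer. Usable RNA is the amount in the tissue, multiplied by the fraction recovered, multiplied by the fraction of that still intact. For a given powder the first term is fixed, so the better method is the one that raises the other two.

Those fractions depend on the seaweed, and polysaccharide content alone does not predict them. In the agar-producing reds *Gelidium vagum* and *Gracilariopsis longissima*, both favour guanidine lysis with a silica column, and choosing CTAB sacrifices most of the yield. The cause remains unsettled.

Now put in the student's organism. *Ascophyllum* is a brown seaweed, and its gelling polysaccharide is alginate. In it, as in *Fucus*, phenol-free CTAB with lithium chloride gives more RNA than columns and better integrity. Both fractions favour her existing plan, so their product does as well.

She should grind the tips frozen, extract in CTAB, clean the lysate with chloroform and precipitate with lithium chloride as intended. After DNase and the usual quality checks, she should make her twelve libraries.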